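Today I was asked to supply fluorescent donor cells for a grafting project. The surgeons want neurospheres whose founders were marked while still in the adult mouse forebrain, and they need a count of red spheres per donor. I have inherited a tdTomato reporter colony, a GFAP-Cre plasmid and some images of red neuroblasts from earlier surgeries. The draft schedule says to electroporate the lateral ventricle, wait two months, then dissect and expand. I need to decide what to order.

My first concern is which cells take up the DNA. From an adult ventricle, it mostly enters the ependymal layer, whatever the promoter. The labeled population makes a few neurons, which explains those images, but in culture it stalls at 5-10 cells and disappears on passaging. Even after two months, I should expect plenty of spheres and essentially no red ones to graft. I will order GFAP-CreERT2 mice, cross them to our reporter and induce with tamoxifen. Before booking recipients, I will pilot about three donors, counting only full-sized red spheres and confirming that they passage.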